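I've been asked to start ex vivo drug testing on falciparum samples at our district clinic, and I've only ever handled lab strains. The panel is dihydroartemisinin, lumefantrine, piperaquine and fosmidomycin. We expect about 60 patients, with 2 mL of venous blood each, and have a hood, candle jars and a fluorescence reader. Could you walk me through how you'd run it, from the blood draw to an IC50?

I'd run a 72 hour SYBR Green assay on fresh blood. Patient parasites are already rings, so you can skip synchronization. Rehearse with 3D7 in your candle jars first.

1. With ethics approval and consent, enroll patients with falciparum alone, ideally at least 0.3% parasitemia, and no recent antimalarials.
2. Draw into heparin or ACD before treatment. Save a dried blood spot, and plate promptly or hold at 4°C for up to 24 hours.
3. Remove plasma and buffy coat, then wash three times in RPMI, since leukocyte DNA raises background.
4. Resuspend at 2% hematocrit in complete RPMI with hypoxanthine and 0.5% Albumax. Dilute heavier infections to 0.5% with uninfected O cells. Don't substitute patient plasma, whose lipids can raise the fosmidomycin IC50, probably by supplying geranylgeraniol that parasites salvage. Albumax can contain it too, so use one lot for all isolates and 3D7.
5. Prepare dihydroartemisinin and lumefantrine in DMSO, piperaquine in 0.5% lactic acid, and fosmidomycin in water. Freeze single-use aliquots, as dihydroartemisinin degrades readily.
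6. Plate eight threefold dilutions in duplicate at 100 µL final volume, starting around 100 nM for dihydroartemisinin, 1 µM for lumefantrine and piperaquine, and 100 µM for fosmidomycin. Include drug-free, uninfected and full-kill wells, and check each plate batch with 3D7.
7. Incubate in a humidified candle jar at 37°C for 72 hours, so you'll need an incubator with reliable power. Smear a spare drug-free well to confirm growth.
8. Freeze, thaw and add 100 µL SYBR Green lysis buffer. After an hour in the dark, read at 485 nm excitation and 530 nm emission.
9. Fit a four-parameter curve or use WWARN's IVART, accepting isolates whose drug-free signal is at least twice the full-kill signal.

Expect some isolates to fail, and freeze spare cells in glycerolyte if you have suitable storage. For low parasitemias, HRP2 ELISA is more sensitive, provided hrp2 deletions are uncommon locally.

IC50s miss artemisinin partial resistance and can miss piperaquine resistance. If those matter, add survival assays using 700 nM dihydroartemisinin for six hours or 200 nM piperaquine for 48 hours, then wash and read smears at 72 hours.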